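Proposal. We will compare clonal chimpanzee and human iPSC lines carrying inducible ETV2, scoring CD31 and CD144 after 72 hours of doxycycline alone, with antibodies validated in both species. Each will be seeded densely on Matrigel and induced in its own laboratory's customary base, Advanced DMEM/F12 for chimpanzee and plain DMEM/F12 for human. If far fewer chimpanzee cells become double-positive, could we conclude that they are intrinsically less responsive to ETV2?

Review. Poor antibody recognition of the chimpanzee proteins would be most readers' objection, and the validation answers it. Mine is that two reagents are being treated as one because their names nearly match. An enriched version of a formula has added components that cells can respond to, and if it is given to only one group, their effects get assigned to that group's biology.

Advanced DMEM/F12 contains insulin, among other additions. In human cells driven by ETV2 alone, media based on it give about 30% double-positive cells, whereas plain DMEM/F12 gives over 90%. Insulin itself lowers purity, and richer media may also allow unconverted cells to remain, though this is conjecture. Whether chimpanzee cells behave likewise is a suspicion to test. But the proposed design could produce a threefold gap with human cells on both sides, so it cannot support the conclusion.

Induce both species in plain, insulin-free DMEM/F12. Seed 1–3 million cells per six-well well to reach near confluence the next day, rinse, and feed daily with 1 µg/mL doxycycline. The human cultures should exceed 95% at 72 hours, with no net growth, so record viable counts too. Include matched Advanced DMEM/F12 wells for each species. If the medium is responsible, low purity should follow the bottle. Only a gap that remains in plain medium, across several clones, would argue for a species difference.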